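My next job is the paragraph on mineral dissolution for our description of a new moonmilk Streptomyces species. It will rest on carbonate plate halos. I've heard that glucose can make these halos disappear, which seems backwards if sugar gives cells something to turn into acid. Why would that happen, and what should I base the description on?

The cause isn't settled. Glucose may repress the production of acids or calcium chelators, but I can't state that as fact. What I can rely on is that it suppresses clearing by many cave Streptomyces on minimal agar, while helping some on dilute nutrient agar. With glucose plates alone, I could wrongly describe our species as a non-dissolver.

I'll make sugar-free minimal agar with 2 g/l CaCO₃ my main test, add a companion plate with 5 g/l glucose, and report each result with its medium after 4 weeks at 28°C.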